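A prion researcher might reasonably assume that if six weeks reveals damage in brain slices overproducing prion protein, twelve will do for normal slices. Prion levels have even plateaued by then. Yet neuron loss takes around twenty weeks to show. Whenever we schedule by a quick case or an early marker, we risk declaring that a delayed outcome never comes.

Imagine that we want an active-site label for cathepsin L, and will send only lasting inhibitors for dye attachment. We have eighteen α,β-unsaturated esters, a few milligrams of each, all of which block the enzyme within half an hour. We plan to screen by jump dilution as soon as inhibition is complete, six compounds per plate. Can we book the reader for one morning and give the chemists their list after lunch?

Look at what sets that booking: an early signal has stopped changing. Full inhibition is our version of peak prion load, and permanent attachment is the outcome that may trail it, probably because the bond forms slowly after binding. By lunchtime we could have discarded usable labels as reversible.

A mild electrophile can block this enzyme in minutes and still need hours to become irreversible, so promise the list for tomorrow. Book two readings, after 1 and 12 hours of preincubation, diluting 100-fold each time. Age a vehicle control for each, or the enzyme's own decay will masquerade as inactivation. Keep esters whose recovery falls towards zero as provisional slow inactivators, and reject as reversible only those whose recovery stays substantial and level.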